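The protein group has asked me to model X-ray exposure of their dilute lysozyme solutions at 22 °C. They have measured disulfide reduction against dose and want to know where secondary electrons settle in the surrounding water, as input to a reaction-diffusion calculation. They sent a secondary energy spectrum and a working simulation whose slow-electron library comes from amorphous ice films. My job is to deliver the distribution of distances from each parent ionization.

Nearly all the travel happens in liquid water, so the elastic library is my first concern. Ice values take too long to scramble an electron's direction, and below about 20 eV my distances could be several times too large. I could force agreement at one energy with a scale factor, but the rest of the curve would still be unreliable. I'll retain the vibrational losses and rebuild elastic transport under 100 eV.

First I need mean free paths from liquid-microjet photoelectron work and ab initio calculations, plus the angular tables that belong with them. I get cross sections from σ_el = 1/(nλ_el), taking n as 33.4 nm⁻³. For each energy I'll accumulate (dσ/dΩ)sin θ, normalize, and invert to draw θ, leaving the azimuth uniform.

Next I'll check that σ_el(1 − ⟨cos θ⟩) gives the liquid momentum-transfer cross section, some 3–10 times smaller than σ_el across 1–100 eV. If I can't get angles, my fallback is that smaller cross section with isotropic turns.

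Where the tables run out, I'll have elastic scattering keep growing toward zero energy, and vibrational scattering crest near 1 eV before dropping. Each assumption gets a sensitivity run.

Reports from other labs are mixed, so I need my own checks in pure water. Under 2.5 eV I'll use photoinjection distances. At 8–14 eV I want the radiolysis separation of about 7–8 nm root-mean-square, remembering to multiply Gaussian widths by √3. Then I'll repeat with the whole secondary spectrum. Beyond a few hundred eV, continuous-slowing-down ranges give a rough third check.

An overshoot remaining at 5–15 eV would send me to transient anion capture. I'd end those tracks locally, beginning with about one-seventh of gas-phase dissociative attachment plus autodetachment, and deliver results both ways. That strength and the vibrational extrapolation were tuned to these benchmarks, so agreement won't establish the mechanism.

My handover will warn that classical paths are questionable below 0.1–0.2 eV and that this setup isn't established for frozen samples, hot water or vapor.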